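Seeing short and long artificial tethers between organelles give similar calcium transfer, you might call them interchangeable. Deplete the cell's natural tether, though, and they can differ. Native contacts were probably doing part of their job.

Or take methylation-deficient marrow cells given a rescuing gene. The benefit can look small because controls recover too, probably using their own remaining enzyme. In each case, an existing supply makes ours seem unimportant.

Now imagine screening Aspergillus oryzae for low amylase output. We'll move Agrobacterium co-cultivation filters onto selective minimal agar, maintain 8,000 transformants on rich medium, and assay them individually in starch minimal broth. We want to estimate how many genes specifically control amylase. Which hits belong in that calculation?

Notice that selection withholds nutrients from a whole community, whose members can cover one another's deficiencies. For native tether or residual enzyme, read bacteria and untransformed hyphae. Any mutant they sustain could starve in the assay, make little amylase, and push our estimate upward.

In Fusarium, this kind of selection does admit strains that barely grow on minimal medium alone, although feeding is only a proposed explanation. In Aspergillus we must check, because our screen would concentrate them: one per thousand transformants could become one in ten hits, at a 1% hit rate.

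So obtain bacteria-free, single-spore isolates on rich medium. Spot equal numbers of washed spores apart on rich, minimal and starch media, include the parent, and wait a week. Then measure biomass in the broth, and exclude from the calculation hits whose growth and amylase both recover with added nutrients.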